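Yield curves for extracting plants with supercritical carbon dioxide are meant to tell you whether a longer run can make up for a weaker solvent. I read that assuming one final yield for all conditions overpromises, because weaker solvent can lower the plateau itself, possibly by leaving compounds stuck in the plant. My takeaway is that a fit allowed only one kind of change will report every difference as that kind.

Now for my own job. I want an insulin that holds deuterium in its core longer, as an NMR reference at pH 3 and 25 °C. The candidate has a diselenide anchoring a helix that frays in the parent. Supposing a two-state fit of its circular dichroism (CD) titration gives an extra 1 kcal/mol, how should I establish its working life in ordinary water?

That fit also permits just one kind of change: the whole molecule unfolds more or less readily. As a lower plateau gets booked as slower extraction, a steadier helix probably gets booked as global stability. CD sees every helix, but my label's survival depends on the last structure to open. Converting 1 kcal/mol into a fivefold longer life could leave me relying on a reference that has already lost its label.

So the CD gain is a likely ceiling, and core slowing could be as slight as 1.3-fold, though the evidence is thin. Unlike plateaus, overlapping transitions may be inseparable in the original curves, so I need another measurement. I'll follow exchange in parent and analog on one schedule, densely from a quarter of the parent's half-life to three half-lives, with a few late points. Early spectra will cover amides near the bridge, where protection may rise more, but I'll set the working life from core rates alone.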